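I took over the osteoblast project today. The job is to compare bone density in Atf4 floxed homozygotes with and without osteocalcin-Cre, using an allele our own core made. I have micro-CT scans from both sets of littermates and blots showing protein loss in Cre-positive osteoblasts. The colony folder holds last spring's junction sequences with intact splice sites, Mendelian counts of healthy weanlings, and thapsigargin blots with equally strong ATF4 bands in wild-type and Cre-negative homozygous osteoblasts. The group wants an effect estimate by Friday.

Floxed Atf4 makes me pause, because MGI:4360510 is reported, on limited evidence, to be null without Cre. Its cassette damages the first splice donor, so the supposed controls already lack the protein and deletion appears to do nothing. With that allele, or an untested one, I would sequence the junctions and compare induced protein in Cre-negative homozygotes and true wild types before trusting the design.

Ours is a different allele, though, and the folder contains exactly that comparison for this stock, in the cell type I care about. The splice sites are intact, induced expression relative to wild type is about one, and homozygotes are healthy and turn up as often as they should. The protein also disappears with Cre. These controls have working ATF4, and repeating the workup would cost animals without changing my decision.

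I will use the ordinary littermate comparison. I'll analyze the scans blind, model density on Cre status with sex and litter accounted for, and send the difference and its confidence interval on Friday.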